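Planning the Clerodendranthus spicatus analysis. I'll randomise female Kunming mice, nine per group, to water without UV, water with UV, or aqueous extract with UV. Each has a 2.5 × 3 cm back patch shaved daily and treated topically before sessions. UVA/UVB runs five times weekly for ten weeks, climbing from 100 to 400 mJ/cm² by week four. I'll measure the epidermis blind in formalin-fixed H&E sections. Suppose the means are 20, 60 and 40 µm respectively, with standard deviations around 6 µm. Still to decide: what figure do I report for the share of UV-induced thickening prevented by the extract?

The quantity needed is the thickening above the unirradiated baseline. UV with water adds 60 − 20 = 40 µm, while UV with extract adds 40 − 20 = 20 µm. The extract therefore prevents 20 of the 40 µm. Dividing that 20 by 60 would give 33%, but this is the reduction in total thickness, which includes epidermis that would be there without UV.

Could ten weeks of daily shaving account for some of the thickening? Repeated irritation can thicken mouse epidermis, but all three groups are shaved and treated on the same schedule, so any such contribution is already in the 20 µm baseline and drops out of the subtraction. That baseline is also about what is expected for normal mouse back skin, roughly 15 to 25 µm, which leaves little room for a substantial shaving effect. The extra 40 µm can be attributed to UV, and no correction is needed.

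For precision, the mouse is the unit, so I'll average the measurements within each animal first. With a standard deviation of 6 µm and nine mice, each group mean has a standard error of 2 µm. The 20 µm difference between the irradiated groups has a standard error of about 2.8 µm, so it is about seven standard errors from zero. Carrying the uncertainty in all three means through to the ratio gives a standard error of roughly 6 percentage points, and a rough 95% confidence interval of 37 to 63%. I'll calculate the final interval from the individual animals and show the three means and standard deviations alongside it.

The figure to report is (60 − 40)/(60 − 20) = 50%, worded as: "Topical C. spicatus aqueous extract prevented about 50% of UV-induced epidermal thickening relative to water-treated controls."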